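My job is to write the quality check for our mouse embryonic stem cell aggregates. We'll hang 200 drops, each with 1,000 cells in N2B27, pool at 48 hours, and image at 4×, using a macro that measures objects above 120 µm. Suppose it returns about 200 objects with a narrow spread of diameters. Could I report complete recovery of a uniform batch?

I would be validating a filtered count against a starting number that nobody had observed. When that number is borrowed from other conditions, agreement can arise from two errors cancelling: more objects form than assumed, and some then go missing.

My 200 assumes one aggregate per drop. Loss, fusion or the cutoff could bring a larger population down to that, and the cutoff would narrow its spread too. I could be certifying a depleted, mixed batch.

In fact, N2B27 drops at this density typically form multiple unequal aggregates, though why is unknown. The single-aggregate expectation belongs to drops with serum and LIF, or N2B27 in round-bottomed wells. So I'll photograph about ten intact drops before pooling, and set magnification and cutoff to include the small aggregates. I'll compare the pooled count with 200 times the mean per drop, investigate any large shortfall, and report counts per drop with the full size distribution.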